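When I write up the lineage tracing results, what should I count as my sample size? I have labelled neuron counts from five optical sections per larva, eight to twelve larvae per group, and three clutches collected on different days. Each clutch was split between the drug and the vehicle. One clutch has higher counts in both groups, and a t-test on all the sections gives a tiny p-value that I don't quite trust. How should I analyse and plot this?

Report your sample size as three independent clutches, with the number of larvae per group alongside. You're right to distrust that p-value, because sections from one larva aren't independent, and treating them that way exaggerates your precision. The high clutch is no problem, since it contains both treatments and you can compare within it.

1. Reduce each larva to one number, the sum or mean of its five sections. Check that they cover the same region and are spaced so that no neuron is counted twice.

2. Average the larvae within each clutch and treatment, giving three pairs of means. If each group shared a dish, the dish is what received the treatment, which is another reason not to count larvae as independent replicates.

3. Run a paired t-test on those pairs, which has two degrees of freedom. If the drug seems to act proportionally, use the logs of the means. Report the difference or fold change with its 95 percent confidence interval.

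4. Plot each larva as a small dot coloured by clutch, overlay the clutch means as large symbols, and join each vehicle mean to its drug partner. This is often called a SuperPlot, and it lets readers see whether the effect repeats.

5. State all the levels in the legend, for example: "Three clutches, 8 to 12 larvae per group, five sections summed per larva; paired t-test on clutch means."

A negative binomial mixed model on the larval totals, with random effects for clutch and dish, is an alternative, but it becomes more useful with more clutches. If larvae were randomised and dosed in separate wells, you can use larva as the unit with clutch as a blocking factor, though the conclusion then applies to these three clutches.

Expect a much larger p-value. If all three clutches shift the same way but the interval includes no effect, describe the result as consistent but uncertain. To firm it up, decide in advance on a few more clutches, which will help far more than extra sections.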